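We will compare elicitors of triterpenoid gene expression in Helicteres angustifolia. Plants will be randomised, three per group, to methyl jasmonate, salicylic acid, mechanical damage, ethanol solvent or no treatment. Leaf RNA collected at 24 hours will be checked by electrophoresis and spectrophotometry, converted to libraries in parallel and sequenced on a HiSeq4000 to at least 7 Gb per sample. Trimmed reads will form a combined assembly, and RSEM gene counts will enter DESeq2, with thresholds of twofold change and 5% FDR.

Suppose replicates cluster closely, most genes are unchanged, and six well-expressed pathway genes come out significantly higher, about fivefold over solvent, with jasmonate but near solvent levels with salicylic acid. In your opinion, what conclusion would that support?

Let's start with what these tools expect. DESeq2 grew up largely on organisms with good reference genomes, and it relies on reads being assigned to the right genes and on there being no wholesale shift in expression. With Helicteres we are building our own reference, which RSEM can handle, and our mostly unchanged transcriptome gives normalisation a sound footing.

Could the assembly manufacture induction? Plant terpene pathways include families of similar genes, so we might merge paralogues or share reads wrongly between them. But every sample meets the same combined assembly. We could credit a rise to the wrong family member, yet some related RNA would still have to rise, and these six genes have plenty of reads.

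Could library preparation do it? Length and GC biases largely cancel when we compare a gene with itself across libraries made in parallel. We would need a fivefold distortion affecting six pathway genes, consistently in the randomised jasmonate plants, while sparing most other genes. With checked RNA and tight replicates, that is implausible.

So we can conclude that methyl jasmonate raises the leaf transcript levels of these six triterpenoid pathway genes about fivefold at 24 hours, beyond any effect of ethanol, and is a better elicitor of them than salicylic acid under these conditions. Salicylic acid might still act at another dose or time, and we would need metabolite measurements to say that triterpenoids themselves accumulate.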